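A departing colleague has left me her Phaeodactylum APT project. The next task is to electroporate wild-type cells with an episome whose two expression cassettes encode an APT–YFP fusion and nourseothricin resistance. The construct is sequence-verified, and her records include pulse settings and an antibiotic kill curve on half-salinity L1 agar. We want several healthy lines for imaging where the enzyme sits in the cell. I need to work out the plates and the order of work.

Seeing APT makes me stop and think about the agar. When this gene is knocked out and the fresh mutants are selected on 10 µM 2-fluoroadenine, the plates should also contain 5 µg/ml adenine. It brings through substantially more knockouts, although pathway logic suggests it should be useless.

Does that describe my experiment? This episome supplies a tagged copy of APT and carries no nuclease. Both native alleles stay intact, and I am selecting with nourseothricin. I have no knockouts to recover, and adenine could harm these cells just as it harms the wild type. Even the reduced dose used on antibiotic plates during APT editing has no purpose here. I will use the standard medium.

1. I will grow the parent strain to exponential phase in its usual medium and pour half-salinity L1 plates with nourseothricin at the dose indicated by her kill curve.
2. I will electroporate the episome using her settings and pulse a second aliquot without DNA.
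3. Both samples will get our normal recovery without antibiotic, giving the transformants time to express resistance.
4. I will spread the transformation at several densities so that I can pick isolated colonies. The no-DNA sample goes on the same agar and should give no growth.
5. A small dilution of each sample will go on plain plates to show whether the cells survived the pulse.
6. After about two to three weeks, I will restreak several colonies on nourseothricin and confirm the fusion cassette by PCR.
7. I will keep the lines under antibiotic selection to maintain the episome, and image them beside untransformed cells to distinguish YFP from plastid autofluorescence.

Comparing several lines will tell me whether the localisation is consistent across expression levels. The ordinary plates can be poured today.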